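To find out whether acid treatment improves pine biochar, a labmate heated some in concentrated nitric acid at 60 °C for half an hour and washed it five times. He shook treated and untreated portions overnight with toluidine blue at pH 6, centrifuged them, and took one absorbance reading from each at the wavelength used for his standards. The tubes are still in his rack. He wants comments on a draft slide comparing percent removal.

Most people would first subtract a biochar-only blank, but that would not make this slide trustworthy. Despite five washes, the treated char may give off brown fragments that appear to bind dye in solution and push its peak about 35 nm toward the red. The blank contains no dye, so it misses this effect, and dissolved dye gets counted as removed.

He should take the percentages off the slide for now. For each char, he needs a dye-free extract made at the same dose, pH and shaking time. He should record full spectra, subtract each extract from its test supernatant, and compare with a dye-only control. Spiking the solid-free extract with known dye and comparing it with buffer standards is a sensible, though unproven, extra check.

If peak position, shape and response agree within replicate scatter, removal is 100 × (C0 − Cf)/C0, using the control and residual concentrations respectively. If the peak has moved, the slide should show the leaching and shift and say that this assay cannot compare the chars. Switching to the new maximum fails because bound dye may absorb differently. He would need a separately validated measurement, such as extracting dye from the solid.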